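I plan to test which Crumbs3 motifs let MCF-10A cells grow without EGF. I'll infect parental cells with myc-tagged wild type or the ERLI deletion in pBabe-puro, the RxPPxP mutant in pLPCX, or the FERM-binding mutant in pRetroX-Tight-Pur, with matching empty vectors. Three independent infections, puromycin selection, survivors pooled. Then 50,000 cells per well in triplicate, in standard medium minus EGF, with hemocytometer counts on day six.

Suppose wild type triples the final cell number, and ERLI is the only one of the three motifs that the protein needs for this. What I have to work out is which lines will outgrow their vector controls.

Let's start with what the biology predicts if every protein is made. Wild type gives three times the cells, the ERLI deletion loses that effect, and the RxPPxP and FERM-binding mutants keep it. But we have changed the backbone along with the motif. Each empty vector accounts for infection and selection, yet cannot tell us whether the corresponding insert is expressed.

In pBabe-puro, the viral LTR drives the insert, and in pLPCX, a CMV promoter does. Both are constitutive. Their strengths may differ, which could change the size of the RxPPxP effect, but pLPCX would have to express very poorly to erase a threefold response. That is unlikely.

Now we come to pRetroX-Tight-Pur. Its insert sits behind a tetracycline-responsive promoter, which needs a separately supplied transactivator. Parental MCF-10A cells have none, so adding doxycycline alone would not help either. Puromycin resistance comes from a separate constitutive promoter, so we will get healthy resistant pools that make little or no mutant Crumbs3. Leakage would have to approach a functional dose to rescue the experiment, and this promoter is built to keep it very low. All three infections will share the problem.

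So we expect only wild type and the RxPPxP mutant to outgrow their controls, wild type by threefold and RxPPxP by roughly that much. The ERLI deletion will match its vector because it lacks the necessary motif. The FERM-binding mutant will also match its vector, because it is not expressed, falsely suggesting that this motif is required. We should move that mutant, and ideally all four inserts, into pBabe-puro and confirm comparable expression by myc blot. Alternatively, we can supply a Tet-On transactivator and doxycycline to both the mutant and its control. Once expressed, the FERM-binding mutant should outgrow its control too.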